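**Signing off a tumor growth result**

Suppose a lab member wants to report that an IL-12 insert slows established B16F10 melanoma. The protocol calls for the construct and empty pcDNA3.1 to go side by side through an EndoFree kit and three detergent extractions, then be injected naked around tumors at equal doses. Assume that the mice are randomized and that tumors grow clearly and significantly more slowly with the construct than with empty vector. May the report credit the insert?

1. Identify the comparator. Trouble arises when a construct is judged only against saline, because kit-only empty pcDNA3.1 slows these melanomas even with endotoxin under 0.1 EU/ml. This claim rests on a direct comparison with empty vector.
2. Read the preparation record. Unequal purification could mislead, since Triton X-114-extracted vector has minimal activity while kit-only vector is active. Here both plasmids receive the same purification and are given at the same dose.
3. Treat background activity as accounted for. Whether it comes from the DNA or from something accompanying it, both groups share the backbone and its handling. There is no need to settle its origin, purify again or build a CpG-free vector.
4. Present the ordinary analysis. Show both growth curves and the estimated difference with its confidence interval, so that readers can see how much the insert adds.
5. Approve the conclusion. The insert is what distinguishes the groups, so attribute the additional slowing to it.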